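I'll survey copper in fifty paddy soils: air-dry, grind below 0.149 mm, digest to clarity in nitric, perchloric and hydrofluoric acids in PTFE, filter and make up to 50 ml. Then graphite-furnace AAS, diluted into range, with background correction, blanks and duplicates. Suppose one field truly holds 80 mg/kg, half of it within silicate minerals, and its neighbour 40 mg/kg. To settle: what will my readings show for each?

The silicate-bound half is the first thing to consider, because nitric acid or aqua regia alone could leave some behind and narrow the gap between your fields. Your hydrofluoric acid breaks down silicates, however, and the other acids oxidise the organic matter. With finely ground soil digested to clarity, little copper should remain on the filter.

Your digests also differ from simple standards in containing dissolved soil and residual perchlorate. These can suppress the furnace signal, which neither blanks nor background correction would fix. But assuming roughly 0.25 g of soil, your solutions will contain 400 and 200 µg/L, needing about ten- to twentyfold dilution. After the usual fuming off of acids, that should leave only a small matrix effect, which a spiked digest or certified soil would confirm.

Expect readings close to 80 and 40 mg/kg, preserving the twofold difference, with roughly 5–10% analytical uncertainty. Your method measures total copper, including the part within silicates. If the true values are on an oven-dry basis, residual moisture will put both a few percent low until you correct for it.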